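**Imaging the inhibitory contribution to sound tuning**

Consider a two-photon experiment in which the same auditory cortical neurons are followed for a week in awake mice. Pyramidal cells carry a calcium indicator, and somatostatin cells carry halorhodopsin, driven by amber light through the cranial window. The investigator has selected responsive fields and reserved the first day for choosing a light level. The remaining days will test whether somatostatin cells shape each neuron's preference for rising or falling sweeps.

The first day can determine the value of the whole week. Searching for maximal suppression risks leaving cortex unresponsive and irreversibly bursty, because recurrent excitation needs inhibition to remain stable. Illuminated and dark trials would then sample the same altered circuit, and their similarity could be misread as evidence that the interneurons do nothing.

Begin by imaging spontaneous and evoked activity before any amber exposure. Increase brief pulses from a dim level, without sound, and fix the intensity at the first clear rise in activity. Exclude frames contaminated by the light. The working target for spikes is 100 × (on − off)/off = 25–100%, but fluorescence is not proportional to firing, so recalibrate this criterion for imaging. Lamp power alone does not reveal suppression strength.

Repeat the original measurements after calibration and at each session's end. Persistent changes in event rate, synchronous bursting, or sound responses leave a negative result unresolved. These checks matter because the evidence for lasting disruption is thin, and experience with bright light varies among laboratories.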